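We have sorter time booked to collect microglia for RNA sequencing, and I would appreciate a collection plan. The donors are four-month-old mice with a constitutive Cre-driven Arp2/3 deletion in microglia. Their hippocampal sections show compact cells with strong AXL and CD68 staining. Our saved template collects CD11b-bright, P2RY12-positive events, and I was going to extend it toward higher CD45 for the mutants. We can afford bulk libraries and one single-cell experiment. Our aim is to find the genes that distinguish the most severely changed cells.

The most important change is to open the gate toward low CD11b. Following developmental Arp2/3 loss, microglia can look strongly reactive yet remain CD45-low, with a separate population losing much of its CD11b. Extending the template toward higher CD45 would not recover those cells, and they may be exactly the ones you want.

1. Pilot the stain on mutants and Cre-only controls processed together. Evidence for the split comes from just one model, so establish that your line shows it.
2. Select live, single CD45-positive cells, and remove those bearing CD3, CD19, Ly6C or Ly6G. Delete the P2RY12 requirement and do not substitute TMEM119, as either can fall.
3. Display every remaining event on CD11b against CD45. Use a fluorescence-minus-one control to find CD11b background, without automatically rejecting cells near it.
4. If the CD45-low band resolves into two populations, gate each. Record low/(low + high) for each donor and both markers' intensities within each gate. This also lets you detect a modest CD45 shift.
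5. For bulk libraries, collect the high and low populations in separate tubes, alongside control microglia. Pooling would average away the difference you are seeking.
6. For the single-cell run, collect all live CD45-positive singlets and assign identities afterward. Look for a cluster with reduced Itgam, the gene for CD11b, together with high Apoe and Ms4a7 and particularly weak homeostatic gene expression.
7. Rule out a dissociation artifact by co-staining sections. Validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 misses cells, use parenchymal PU.1-positive cells instead. Do not estimate sort yields from this percentage, because the assays differ in sensitivity.

When interpreting the libraries, remember that border-associated and monocyte-derived macrophages also express Ms4a7. Any claim about the cluster's origin will need fate mapping.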